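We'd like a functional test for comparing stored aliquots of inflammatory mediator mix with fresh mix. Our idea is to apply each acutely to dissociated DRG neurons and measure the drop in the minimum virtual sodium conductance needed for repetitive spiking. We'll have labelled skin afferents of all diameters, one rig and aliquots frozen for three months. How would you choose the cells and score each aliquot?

You are using cells as a detector, so consider the span between their resting reading and their fully stimulated one. A detector that idles near the end of its range gives much the same answer to a strong input and a weak one.

Small neurons, the customary choice for anything inflammatory, idle close to repetitive spiking. Even fresh mix would barely move their threshold. You could discard good stock for seeming inactive, or pass spoiled stock because it matched an equally unimpressive reference.

Use transiently spiking afferents above 30 µm. Active mediators lower their threshold by about 45–65%, whereas small cells give only 10–30%. Establish that response with fresh mix first, alongside a buffer-only control for drift. Before and during each application, bring the cell to −65 mV and find the least conductance that yields more than three spikes at the rheobase for that condition. Score the absolute drop in nS/pF, averaged over cells. Some thresholds may reach zero with a potent aliquot, so keep those cells and don't take log ratios.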